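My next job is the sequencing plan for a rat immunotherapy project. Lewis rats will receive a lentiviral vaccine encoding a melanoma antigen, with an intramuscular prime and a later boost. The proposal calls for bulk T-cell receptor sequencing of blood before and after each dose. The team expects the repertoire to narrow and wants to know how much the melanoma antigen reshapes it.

What worries me is that each rat gets vector and antigen together, so its own baseline cannot separate them. In female C57BL/6 mice, a first intramuscular dose of non-integrating, VSV-G-pseudotyped lentiviral vector lowers blood diversity about tenfold even when it is empty. Rats may differ, but I should assume it can happen and check.

I will start with a few rats each on vaccine, empty vector and buffer, bled at baseline and near day twelve. Narrowing with vaccine alone would support an antigen effect, while narrowing with buffer would point to handling or library preparation. If both vector groups narrow, the main experiment needs the following comparison.

The empty vector must match the vaccine in production, dose, route and schedule. That matters more than any choice of statistic. I will collect blood before dosing and about twelve days after each injection, put the same amount of RNA into every library and downsample to a common depth.

Next I will turn clonotype frequencies p into D = exp(−Σ p ln p) and compare each rat's log10(D_after/D_before) between groups. Equal drops would not mean a failed vaccine. Nor should the team count on further narrowing after the boost, since mice go no lower than after priming.

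Then I will total the frequencies of clonotypes above 1%. In mice that share is around fourfold higher with vaccine after priming, but I will judge our gap against variation among rats. I will also examine each β-chain V and J segment for biases that recur only with vaccine, without counting on α chains or overall usage clustering. If we have a known epitope and a suitable peptide–MHC multimer, sequencing sorted cells can connect some of those biases to it.

I am sending the proposal back with the pilot and a matched empty-vector group added.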